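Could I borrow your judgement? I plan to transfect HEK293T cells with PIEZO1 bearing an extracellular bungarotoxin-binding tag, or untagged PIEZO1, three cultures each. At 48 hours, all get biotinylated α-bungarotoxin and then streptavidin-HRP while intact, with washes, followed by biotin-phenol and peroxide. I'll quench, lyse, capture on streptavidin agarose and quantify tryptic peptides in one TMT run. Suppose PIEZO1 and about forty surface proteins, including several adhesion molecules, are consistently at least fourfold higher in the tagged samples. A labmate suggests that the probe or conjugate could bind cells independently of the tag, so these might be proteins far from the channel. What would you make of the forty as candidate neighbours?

The detail I notice is that your untagged cultures also get both the toxin and the streptavidin-HRP. Some tag-independent binding is certainly possible, whether through ordinary stickiness or a few endogenous nicotinic receptors, and it would label whatever is nearby. But it would do so in both sets of cells, putting those proteins near a TMT ratio of one. Heavy background would actually squeeze real enrichments towards one and cost you candidates.

For your labmate's explanation to work, adding a short tag would have to increase binding elsewhere on the cell at least fourfold, consistently across three cultures. Both groups are the same line, overexpressing the same channel and getting the same washes, so I can't see a plausible route to that. PIEZO1 itself coming up enriched also fits with the probe finding its intended site.

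So I'd take the forty as good candidate neighbours. The peroxidase is outside intact cells, and its phenoxyl radicals are short-lived and cross membranes poorly, so surface proteins such as adhesion molecules are what you should recover. Neighbour here means within roughly tens to a couple of hundred nanometres, which includes both binding partners and proteins sharing a patch of membrane. I'd rank them by enrichment and consistency, then take the best few, including the adhesion molecules, forward to see whether they affect PIEZO1 currents.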